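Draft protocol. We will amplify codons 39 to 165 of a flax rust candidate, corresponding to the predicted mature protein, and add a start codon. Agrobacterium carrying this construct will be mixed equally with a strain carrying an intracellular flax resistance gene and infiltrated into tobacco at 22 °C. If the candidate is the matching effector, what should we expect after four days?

Comments. The test rests on one deletion, assumed to have one consequence. Neighbouring functions often depend on the same residues, so a cut can damage several. Removing the last residue of a 14-3-3 binding motif, for example, also impairs the phosphorylation that binding requires, making the loss of affinity look far worse in cells than it is.

Here, 38 residues are being removed to prevent secretion. That is long for a signal peptide, and some may really support stability or recognition. Even the correct effector could therefore give only yellowing, or nothing, and be wrongly excluded.

A rust effector can be inactive when cut at a distant predicted site, yet strongly active when four residues longer or left whole. Others need their signal peptide removed, so revise as follows.

1. Clone the complete spliced coding sequence.
2. Make the full-length protein and deletions of 20, 26, 32 and 38 residues, plus any boundary from a second predictor.
3. Compare them in one vector, with and without the resistance gene, beside a known recognised pair.
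4. Count reproducible, resistance-dependent necrosis as recognition, even if the 38-residue deletion gives none.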